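Anything fastened near a protein's working surface can change what that protein does, even when plenty of it is made. Today's reading gave me two examples. An algal light-driven pump, tested in frog eggs, can fall silent with even a small tag directly on its C terminus. Obstruction and poor surface delivery are both possible, and many of its relatives don't mind.

Then there are bacterial shell proteins. Tagging both C termini reveals association well for CcmK1 and CcmK2, but underreports it for CcmK3 and CcmK4, probably partly through cleavage. In neither family does a successful design transfer reliably.

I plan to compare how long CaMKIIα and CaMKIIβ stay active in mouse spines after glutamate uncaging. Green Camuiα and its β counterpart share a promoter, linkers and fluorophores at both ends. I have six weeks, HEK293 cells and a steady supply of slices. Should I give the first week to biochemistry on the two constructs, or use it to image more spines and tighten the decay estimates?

I'd be trusting β because α works, just as one might trust the second shell pair because of the first. But whereas a silent pump at least attracts attention, my sensor could give a believable curve. Sustained CaMKII activity needs phosphorylation between neighbouring subunits, so tags that hinder assembly should shorten the decay. More spines would make a false isoform difference more precise, and normalizing to the peak wouldn't remove it.

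Biochemistry comes first, then. This layout keeps α holoenzymes whole but apparently leaves much of β in smaller species, at least in lysate. I'll express both sensors and their singly tagged references separately for two days, sonicate, ultracentrifuge and run the supernatants on Superose 6, exciting at 475 nm and detecting at 507 nm. I'll compare holoenzyme and late peak areas, and check for cleavage on a denaturing gel. The shell proteins' opposite-end fix is particular to them, so if β fails I'll have to try linkers, tag positions and untagged subunits, and size it again before comparing amplitudes or decays.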